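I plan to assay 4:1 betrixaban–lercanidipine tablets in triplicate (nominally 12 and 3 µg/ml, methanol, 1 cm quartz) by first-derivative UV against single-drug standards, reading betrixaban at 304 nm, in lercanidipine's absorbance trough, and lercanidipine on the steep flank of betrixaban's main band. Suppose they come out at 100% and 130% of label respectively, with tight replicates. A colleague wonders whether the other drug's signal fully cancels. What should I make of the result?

The steep flank is the problem. A first derivative measures slope, so betrixaban's contribution vanishes at its peaks and troughs and is greatest on its flanks. With betrixaban in fourfold excess, that signal could easily account for an extra 30% against pure lercanidipine standards, and it would repeat faithfully in every replicate. At 304 nm, lercanidipine's trough does give zero slope, so the betrixaban result of 100% is credible.

Your colleague is right about lercanidipine, and the 130% should not be reported as tablet content. Move to a betrixaban zero crossing where lercanidipine still has a useful slope. Confirm that 12 µg/ml betrixaban alone reads zero there, check recovery from a known 4:1 mixture, and reassay.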